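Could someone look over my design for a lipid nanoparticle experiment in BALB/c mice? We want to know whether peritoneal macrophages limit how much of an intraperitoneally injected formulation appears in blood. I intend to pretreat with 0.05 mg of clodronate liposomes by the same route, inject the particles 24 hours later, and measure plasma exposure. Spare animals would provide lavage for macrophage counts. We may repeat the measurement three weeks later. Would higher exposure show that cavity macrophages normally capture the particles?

It would not, since reduced uptake in the liver can also raise plasma exposure. In C57BL/6 mice, a single intraperitoneal 0.0625 mg dose of the Liposoma product eliminates the majority of Kupffer cells within 24 hours. Your strain and smaller dose may behave differently, so find out what your own pretreatment does.

Give four BALB/c mice your liposomes and four PBS. The next day, when you would otherwise inject particles, harvest liver and omentum along with the lavage. Count all macrophages and the TIM4-positive subset at each site.

Repeat that staining at three weeks. A depleted liver is restocked with TIM4-negative Kupffer cells, presumably of monocyte origin. Totals alone hide the change, while a gate that requires TIM4 misses those cells altogether.

To assign particle capture to the cavity, you will also need evidence that does not rest on the depletion itself. Run the eight-mouse pilot before the pharmacokinetics, and if liver or omental counts drop, treat the exposure difference as the combined effect of macrophage loss at several sites.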